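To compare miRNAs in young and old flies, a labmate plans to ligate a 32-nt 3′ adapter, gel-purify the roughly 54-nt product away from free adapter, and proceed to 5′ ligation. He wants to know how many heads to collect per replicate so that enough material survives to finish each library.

His head count depends on purification losses, and the gel may be avoidable. Plain SPRI beads can't sort these sizes, but tuning isopropanol at 7.5% PEG works for small RNA libraries. He should start between the fragments' half-recovery points, around 45%: 50 µl of sample, 107 µl of beads in 20% PEG and 129 µl of isopropanol. Precise RNA yields remain uncertain, so he should test adapter and product separately in his buffer at 42%, 45% and 48% by fluorometry. If adapter carryover is acceptable, he should choose beads and calculate heads from that recovery.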